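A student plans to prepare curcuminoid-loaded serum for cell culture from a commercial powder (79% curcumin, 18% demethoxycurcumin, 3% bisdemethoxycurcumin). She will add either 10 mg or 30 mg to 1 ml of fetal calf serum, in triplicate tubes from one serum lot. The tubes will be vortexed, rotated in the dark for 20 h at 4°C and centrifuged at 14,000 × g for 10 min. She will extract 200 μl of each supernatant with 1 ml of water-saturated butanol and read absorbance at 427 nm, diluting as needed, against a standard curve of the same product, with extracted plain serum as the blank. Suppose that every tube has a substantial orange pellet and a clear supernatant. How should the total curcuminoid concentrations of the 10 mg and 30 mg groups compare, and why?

The tempting prediction is that the groups will match, since a pellet implies saturation and extra solid cannot raise a saturated concentration. If that prediction failed despite good blanks and a linear standard curve, the unseen step would be dissolution itself. The argument assumes one pure solid, whereas this powder contains three compounds that absorbance at 427 nm counts together. An orange pellet shows that something remains undissolved, but not that all three have reached saturation.

The amounts show how much this could matter. Ten milligrams in 1 ml supplies roughly 21 mM curcumin, 5 mM demethoxycurcumin and 1 mM bisdemethoxycurcumin, and 30 mg triples each. Serum holds these compounds largely through protein binding, with a capacity plausibly in the high micromolar to low millimolar range. Curcumin is therefore in great excess in both groups, but the supply of bisdemethoxycurcumin is comparable to what serum can hold, and some may be trapped within crystals. The less methoxylated compounds tend to be taken up from the powder more readily, so their accessible supply can run down while a large, curcumin-rich pellet remains. More powder then delivers more of them. Competition for albumin will limit the increase, but would erase it only if binding were already full at 10 mg.

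The changed composition also makes the standard imperfect, because the three compounds have somewhat different spectra. Their absorptivities near 427 nm are similar enough that this should be a modest bias, rather than the main source of a difference.

The 30 mg group should therefore have the higher total concentration, probably by less than threefold, despite pellets in every tube. Curcumin itself should change comparatively little, with the increase coming mainly from bisdemethoxycurcumin and demethoxycurcumin. The student should report powder-equivalent concentrations at each loading and check composition by HPLC, because neither serum is likely to give her cells the 79:18:3 mixture on the label.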